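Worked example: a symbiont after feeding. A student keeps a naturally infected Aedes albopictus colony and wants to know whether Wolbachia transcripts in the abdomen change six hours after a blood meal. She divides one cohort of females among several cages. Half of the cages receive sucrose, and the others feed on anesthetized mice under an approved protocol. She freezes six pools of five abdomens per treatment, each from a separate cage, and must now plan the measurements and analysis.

The first step in interpreting a feeding experiment is to establish what the insects swallowed. Artificial meals often contain heat-inactivated serum, and heating disables components that can otherwise act in the midgut for hours. Such meals may miss host and symbiont responses, so they need a matched unheated group before supporting claims about blood. These females fed on living mice. Nothing in their meal was heated, and the ordinary two-group comparison answers the question.

The student should proceed as follows.

1. Confirm by PCR that this generation carries Wolbachia, since a lost infection would make the measurement meaningless.
2. Extract RNA and DNA from each pool, processing both treatments together. Treat the RNA with DNase so that bacterial DNA is not counted as transcript.
3. Prepare libraries by ribosomal RNA depletion. Selecting polyadenylated RNA would discard most bacterial messages. Sequence deeply, because bacteria may supply only about one read in a thousand.
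4. Map the reads, setting aside any from the mouse. For each pool, divide Wolbachia reads by mosquito-mapped reads and multiply by one million.
5. Estimate the difference between blood-fed and sugar-fed groups with a confidence interval. The pool is the replicate, so there are six observations per group.
6. Verify the result by RT-qPCR. Subtract the Ct of a host reference such as RP49 from the Ct of Wolbachia groEL to obtain ΔCt, and calculate 2^−ΔCt. Check that the reference is stable across treatments.
7. Run DNA qPCR. More transcripts with unchanged relative genome copies suggest more transcription per bacterium, whereas a rise in both suggests more bacteria.

She can report the result as the effect of feeding on mouse blood in this colony at six hours. If she detects no change, the confidence interval shows how large an effect remains compatible with her data.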